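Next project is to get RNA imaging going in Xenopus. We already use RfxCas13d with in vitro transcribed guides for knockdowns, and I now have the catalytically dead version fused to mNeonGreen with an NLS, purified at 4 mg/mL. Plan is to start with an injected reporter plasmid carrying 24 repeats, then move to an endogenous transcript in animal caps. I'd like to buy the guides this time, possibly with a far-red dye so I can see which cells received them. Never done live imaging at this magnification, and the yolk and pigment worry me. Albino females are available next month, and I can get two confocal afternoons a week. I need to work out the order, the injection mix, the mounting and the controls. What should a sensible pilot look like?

Start with the reporter in albino animal caps, aiming only to see nuclear spots that depend on both guide and target. Albinos remove the pigment, and caps avoid the yolkiest cells. Until they arrive, practice mounting and focusing with a membrane marker.

Order a repeat-targeting guide and a nontargeting one at the smallest scale, HPLC purified, with your working Rfx scaffold. Put the far-red dye and 2'-O-methyl phosphorothioate protection on the 3' spacer end, protecting the last three nucleotides. Leave the 5' direct repeat unmodified, since the protein must recognize it. Buy the protected targeting guide undyed too, in case the dye interferes, and compare both with an in vitro transcribed version, as the benefit in Xenopus is uncertain. Dye can outlast the guide, so it only proves delivery. Score spots in the mNeonGreen channel.

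Your protein is roughly 28 µM. Assemble it with a 1.5-fold molar excess of guide for 15 minutes at room temperature, then spin hard. As a starting range, try 0.3, 1 and 3 ng protein per embryo with 25 to 50 pg plasmid and 100 pg red membrane marker mRNA. Assuming laevis, split 10 nL between both blastomeres at the two-cell stage, near the animal pole, using 20 embryos per condition.

Cut caps at stage 8 to 9 and image from stage 10, once transcription is well underway. Hold them in Danilchik's medium on #1.5 glass under a coverslip fragment on grease feet. Use a 40x or 60x water lens at 18 to 20°C, taking 0.5 µm steps through the nearest cell layer. Expect mosaic plasmid expression.

Spend the first afternoon on dose and the second on controls: nontargeting guide, no plasmid, and uninjected caps for yolk autofluorescence. Bright, uniform nuclei call for less protein, but weak spots in dim nuclei may need more. Spots without plasmid suggest aggregation or nucleolar binding. Confirm real spots by FISH. If FISH is positive but live imaging fails, try MS2 tagging, or dPspCas13b with its own guides, modified at the 5' end because their orientation is reversed.

Once two clutches work, choose an abundant endogenous transcript with internal repeats, since nonrepetitive targets need many guides and are much harder.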